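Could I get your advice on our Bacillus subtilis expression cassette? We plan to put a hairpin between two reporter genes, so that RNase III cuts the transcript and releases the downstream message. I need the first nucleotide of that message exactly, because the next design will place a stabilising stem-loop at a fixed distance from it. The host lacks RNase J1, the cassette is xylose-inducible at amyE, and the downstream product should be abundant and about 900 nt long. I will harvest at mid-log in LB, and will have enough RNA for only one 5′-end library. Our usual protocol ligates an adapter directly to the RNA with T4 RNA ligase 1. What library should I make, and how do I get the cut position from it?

The end I need is made by RNase III, which leaves a 5′ monophosphate. That is exactly what T4 RNA ligase 1 accepts, while the triphosphate at the start of the primary transcript cannot be ligated. Pyrophosphatase or kinase treatment would only admit transcription starts or broken molecules, so I see no reason for either.

Could the end change before I capture it? A monophosphate also invites 5′ exonuclease attack, but this host lacks RNase J1. RNase J2 remains, though its exonuclease activity is weak, so I expect little trimming. The mutant's slow growth and xylose induction should affect how much product I get, without moving the cut.

The ligase can also circularise the message or join it to other RNAs. With an abundant product and excess adapter, that should cost only some yield. Its sequence preferences could distort the proportions of neighbouring ends, but it will not shift a junction. Reverse transcriptase can add untemplated bases, which would matter with template switching. Here they would land beyond the adapter, safely away from the boundary I am reading.

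The hairpin deserves more thought, because it may outlast its job as a substrate. If both arms are cut, the upstream fragment can stay paired with the downstream one, leaving my 5′ end recessed and awkward to ligate. Brief heating and snap cooling should separate them. Molecules cut only on the upstream arm could give a second end, but its position in the hairpin will identify it.

I would make your usual direct-ligation library from otherwise untreated RNA, with that heating step as my one precaution. Reverse transcribe from a primer about 150 nucleotides inside the downstream reporter, amplify between the adapter and reporter, and sequence across the junction. Remove exactly the adapter sequence, align without clipping the 5′ end, and count the first bases. The dominant position on the hairpin's downstream arm is the first nucleotide of your message, and the cut lies immediately before it. I am confident in the library choice, and I expect one clear peak, though somewhat less firmly, since RNase III can cut at adjacent bonds.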